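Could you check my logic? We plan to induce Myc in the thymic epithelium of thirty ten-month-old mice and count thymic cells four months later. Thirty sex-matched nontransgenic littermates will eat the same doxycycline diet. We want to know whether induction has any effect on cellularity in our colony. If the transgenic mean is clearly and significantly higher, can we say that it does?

Most people would ask about doxycycline itself, but both groups receive it.

I paused instead over your averaging of animals that may respond unequally, since unchanged members drag an effect toward zero. In rubber-hand illusions, a drop in felt ownership can disappear when averaged with touch ratings that barely move. Similarly, only about a third of induced mice regrow the thymus, whatever their reporter shows, so pooling understates what happens in responders.

Your cohort may well be such a mixture. But you ask only whether any effect exists, and you suppose a positive result. Dilution can hide a difference, but cannot create one. Go ahead with the ordinary genotype comparison, and if it comes out that way, conclude that induction raises mean thymic cellularity.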